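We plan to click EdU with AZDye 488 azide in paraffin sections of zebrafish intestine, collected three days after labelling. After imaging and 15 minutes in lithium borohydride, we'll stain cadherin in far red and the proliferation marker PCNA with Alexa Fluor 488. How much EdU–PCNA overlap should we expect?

Your second image assumes that rough chemistry has abolished the first signal, but what a method detects often endures. Alkali separates DNA strands, for example, yet cleaned-up alkaline extracts of tuberculosis bacteria can still yield sequencing libraries that require paired strands. How is unknown.

If your clicked dye similarly outlasts borohydride, it will pass for PCNA. Overlap could approach 100%, making differentiated cells seem proliferative.

In mouse paraffin sections, clicked AZDye 488 stays bright after two treatments, although similar antibody dyes fade. I suspect the same in fish. To find out, bleach one clicked section and image it at the PCNA settings before adding antibody. Unless the nuclei go dark, move PCNA to a separate channel, or image it first, bleach, verify its loss and then click.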